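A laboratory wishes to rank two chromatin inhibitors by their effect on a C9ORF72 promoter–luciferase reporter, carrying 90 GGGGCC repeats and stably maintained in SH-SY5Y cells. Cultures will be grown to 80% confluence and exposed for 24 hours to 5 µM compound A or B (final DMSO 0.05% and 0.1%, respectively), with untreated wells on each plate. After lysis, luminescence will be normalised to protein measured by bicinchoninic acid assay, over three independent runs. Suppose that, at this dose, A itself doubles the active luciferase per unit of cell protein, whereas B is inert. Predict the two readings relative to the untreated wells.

Your untreated wells lack DMSO, and the two compounds bring different amounts of it, so the solvent deserves a look. At 0.05% and 0.1%, it is roughly 7 and 14 mM. Marked effects on growth, differentiation or chromatin generally need around 0.5–1% or more, which is five to twenty times your levels. Over 24 hours, I would expect a shift of a few percent, perhaps a tenth. To erase the ranking, the extra 0.05% in B's wells would have to double reporter output, or the smaller dose in A's wells would have to halve it. Neither is plausible. Modest cell loss would also be largely corrected by dividing by protein.

The other question is whether either measurement could flatten a twofold difference. Cultures at 80% confluence contain roughly tens of micrograms of protein per square centimetre, which an ordinary lysis volume puts within the bicinchoninic acid assay's range of about 20–2,000 µg/mL. Luciferase detection is linear over several orders of magnitude with substrate in excess, so a doubling is unlikely to saturate it. Once the medium is removed, residual compound and solvent are too dilute to contribute appreciable colour to the protein assay. SH-SY5Y cells take roughly one to two days or more to double, so they may approach confluence, but the wells share that history. Any delay in expression or turnover is already included in your premise that A doubles the active enzyme per unit protein.

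You should therefore see about 2.0 times the untreated reading for A and about 1.0 times for B, ranking A above B as an activator of this reporter. Matching all wells at 0.1% DMSO would be tidy, but I would not expect it to change either reading appreciably.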